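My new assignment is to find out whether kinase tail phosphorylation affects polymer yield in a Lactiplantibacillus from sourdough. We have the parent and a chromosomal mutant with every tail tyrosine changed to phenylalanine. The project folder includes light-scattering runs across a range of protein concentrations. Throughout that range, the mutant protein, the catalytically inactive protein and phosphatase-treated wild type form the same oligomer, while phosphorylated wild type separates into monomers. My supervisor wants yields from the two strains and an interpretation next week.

I first need to decide whether phenylalanine is a fair stand-in for unphosphorylated tyrosine. It fails when the tyrosine hydroxyl helps hold neighboring subunits together. Substitution then breaks the same contact that phosphorylation breaks, and the apparent effect can be reversed. In that case I would need strains with intact tails and altered kinase and phosphatase activities.

The light scattering answers this concern. Our substituted protein assembles like both unphosphorylated references, even on dilution, and unlike the phosphorylated protein. The oligomer does not depend on those hydroxyls, so I will use the ordinary comparison.

First, I will confirm both strains by sequencing the kinase gene. I will then grow several independent cultures of each in the same batch of medium and harvest them at the same growth stage. Uninoculated medium will go through every step as a blank.

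Second, I will record biomass, remove the cells, and precipitate polymer from the supernatant with cold ethanol. After redissolving it and dialyzing away free sugars, I will run a phenol-sulfuric acid assay against glucose standards.

Third, I will subtract the blank, divide by biomass, and report the ratio of mutant to parent yield with a confidence interval based on the independent cultures.

Fourth, I will blot for the kinase, so that I do not mistake loss of the protein for regulation. I will probe for phosphotyrosine too, remembering that an active phosphatase can leave the parent's signal faint.

Finally, provided kinase levels are comparable, I will read the result directly. Lower yield in the mutant suggests that tail phosphorylation supports production, and higher yield suggests that it restrains production. Similar yields mean that I have detected no effect under these conditions. The two strains in hand are enough, so I can start cultures tomorrow.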